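A starter flask holds glycerol and a supplement that lets weak bacteria grow. Its occupants have had an evolved mutation undone, to test whether they need it to live on glycerol. But new compensating mutants probably multiply in that very flask, and their later growth makes a necessary mutation look optional.

A yeast deletion strain from a library can likewise survive an overnight drug treatment that kills a freshly made equivalent. Repeated culturing has probably selected mutations that offset the deletion, so anyone planning from the library strain overestimates survival.

In both, growth before the measurement seems to change what is being measured.

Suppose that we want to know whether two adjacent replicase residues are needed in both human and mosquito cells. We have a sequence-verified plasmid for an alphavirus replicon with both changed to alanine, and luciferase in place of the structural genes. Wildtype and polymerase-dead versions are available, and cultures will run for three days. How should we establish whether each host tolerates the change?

Here too, something damaged reproduces before we judge it, and whatever escapes the damage gains with each round. The transfected cell is our starter flask, and genomes repaired by copying errors correspond to the compensated microbes. They make luciferase, so we would overrate the mutant, and might hunt for a host factor to explain its success.

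The bacteria can be given another starter nutrient, and the yeast can be remade. Our selection happens during the assay itself, so fresh material isn't enough.

Wildtype sequence can displace a double-alanine replicon in 48 to 72 hours in one host alone, disguising a requirement that both share. We therefore sequence what replicated. Keep some input, and harvest RNA with each reading from 4 to 72 hours. Remove DNA, amplify across the mutations by RT-PCR, and inspect the traces wherever there is signal. If wildtype rises, score reversion, and repeat from a fresh clone, since contamination looks the same. If the alanines persist, exclude compensating changes elsewhere and require normal early kinetics before saying that the host tolerates them.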